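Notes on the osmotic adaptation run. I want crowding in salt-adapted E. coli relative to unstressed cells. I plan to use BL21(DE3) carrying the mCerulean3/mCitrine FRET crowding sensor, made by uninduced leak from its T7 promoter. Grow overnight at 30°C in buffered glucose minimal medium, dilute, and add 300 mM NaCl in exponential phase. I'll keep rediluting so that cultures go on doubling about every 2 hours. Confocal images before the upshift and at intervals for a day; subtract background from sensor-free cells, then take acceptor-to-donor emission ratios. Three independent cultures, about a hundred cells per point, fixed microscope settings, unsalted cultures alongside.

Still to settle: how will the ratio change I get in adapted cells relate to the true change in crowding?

I need to ask what could move this ratio besides sensor compression. Maturation is the main candidate, because donors paired with immature acceptors lower apparent FRET. With steady leaky expression, though, the mature fraction depends on maturation rate relative to growth, and my cultures keep doubling about every 2 hours. Assuming a rough 30 minute maturation half-time, about 80% is mature in both conditions. Even a 20 minute difference in doubling time shifts that by only two or three points. The upshift may disturb this briefly, but several doublings will restore it.

Could salt affect the fluorophores directly? mCitrine is comparatively resistant to chloride and pH, and adapted cells regulate their pH and rely largely on potassium glutamate and trehalose, so I expect little interference.

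The adapted ratio should therefore track the real change in crowding, with a higher ratio than the parallel unsalted cells meaning more crowding and a lower one meaning less. I expect an initial jump followed by relaxation towards, or possibly below, the control value. The readout is effective crowding as felt by a protein-sized probe, which needn't follow total macromolecule concentration. A percentage ratio change needs calibration before I convert it into a crowding magnitude, but the comparison stands.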